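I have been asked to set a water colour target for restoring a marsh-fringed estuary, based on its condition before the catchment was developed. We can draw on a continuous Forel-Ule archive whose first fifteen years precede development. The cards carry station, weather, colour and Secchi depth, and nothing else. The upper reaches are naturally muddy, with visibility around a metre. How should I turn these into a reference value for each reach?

Your target will rest on the oldest observations, made with a kit whose limits the cards don't state. Any tool that stops short of the thing being measured yields a plausible but understated value, and a standard built from such values inherits the error.

In your upper reaches, the water may always have been browner than the early observers could record. You would then set a target greener than the estuary has ever been, and even a successful restoration would be judged a failure.

The particular risk is that Forel-Ule is two sets joined together, Forel for classes 1-11 and Ule for 12-21, and early surveys may silently have done without Ule. So choose your reference years before averaging anything. Take the samples with Secchi depths of 2 m or less, adjusting that cutoff to where high classes are common in recent full-scale work. Multiply each year's number of such samples by the recent share reaching 12, and compare that with the actual count. A year with almost none, where many are expected, was probably capped, especially if it is crowded with 11s or blanks.

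Discard those periods completely, since removing only their muddy samples would also make the target too green. Calculate reach medians from the pre-development years that survive. If too few do, base the target on Secchi depth instead.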